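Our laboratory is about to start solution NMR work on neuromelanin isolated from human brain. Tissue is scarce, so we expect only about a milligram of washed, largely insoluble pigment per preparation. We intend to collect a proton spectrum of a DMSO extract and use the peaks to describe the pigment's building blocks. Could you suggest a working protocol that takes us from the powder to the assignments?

Keep the pellet, because comparing three successive extracts is your most useful check and costs no extra tissue. A minor soluble component can dominate the first spectrum while being absent from a solvent blank. Some peaks can vanish on re-extraction, though the evidence is thin enough that you should check your own material.

1. Stir 1.0 mg very slowly in 0.7 mL of 99.8% DMSO-d6 for 48 hours and centrifuge. Perform three rounds with fresh solvent, keeping each extract separate.
2. Record each with an internal standard at 400 MHz, using WATERGATE, about 8192 scans and 1.5 Hz line broadening. Expect the melanic part to go undetected.
3. Exclude peaks seen in a tissue-free run of the whole procedure.
4. For important peaks, add HSQC and water-suppressed diffusion spectroscopy (DOSY) on the first extract.

Loss of a peak does not establish foreign origin, and survival does not establish covalent bonding. Should the whole spectrum fade evenly, rely on the DOSY. Should only some peaks decline against dolichol at 5.1 ppm, extract until the ratios settle and assign from the later spectra.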